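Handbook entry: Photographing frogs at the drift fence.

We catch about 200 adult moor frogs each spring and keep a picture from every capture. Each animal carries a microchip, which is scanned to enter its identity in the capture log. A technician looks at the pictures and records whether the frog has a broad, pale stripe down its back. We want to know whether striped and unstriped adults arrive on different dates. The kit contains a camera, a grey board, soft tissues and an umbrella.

Photograph these frogs sitting on the board in the ordinary way. More elaborate handling is needed when software must recognise individuals from their fine markings. Gloss and shadows from uneven skin then become false matching features, and folded legs conceal useful pattern, so an assistant holds the frog underwater by the ankles with its legs eased back. Here the microchip supplies identity and no images are matched. A broad stripe is plain to see on a sitting frog, so submersion would add handling without improving the answer.

1. Scan the chip and log its number with the date and trap. Check the number before moving on, because it links all of that animal's records.
2. Rinse off any soil with amphibian-safe water, since mud could cover the stripe. Wear clean, moistened gloves to protect the skin.
3. Blot the back lightly and let the frog settle on the board. Removing droplets gives a clearer view. Leave the legs as they are, because they are not being scored.
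4. Shade the board with the umbrella and turn the flash off, so that pale skin is not overexposed.
5. Take the picture from above, with the chip number on a label in the frame. The label keeps the record usable if the file is renamed.
6. Confirm that the whole back is in focus, then moisten the frog and release it on the pond side of the fence. Prompt release limits drying and stress. Clean the board before the next animal.
7. Score the picture as striped, unstriped or uncertain. Ask a second person to look at uncertain cases, so that guesses do not enter the data.
8. Take the earliest capture date of the season for each chip number and compare those dates between the two groups. Using one date per frog prevents frequently caught animals from counting several times.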